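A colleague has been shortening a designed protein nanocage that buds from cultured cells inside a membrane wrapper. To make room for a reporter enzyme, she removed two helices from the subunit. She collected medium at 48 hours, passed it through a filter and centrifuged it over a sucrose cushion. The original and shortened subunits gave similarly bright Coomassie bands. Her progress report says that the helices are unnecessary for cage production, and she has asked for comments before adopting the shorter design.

The gel shows that the short subunit leaves cells in something that sediments. Clumped protein on shed membrane could produce an equally bright band with no cages present. This concern rests on sparse evidence from retroviral Gag, so she should test it directly before changing designs.

She should express both subunits alongside an empty vector and fix the cells at harvest for thin-section electron microscopy. Across independent transfections, she should inspect the cell surface, the cytoplasm and the space outside, first confirming that she can recognize the original cages. Matching cages in buds and released material would support her claim, whereas dense stretches of membrane alone would suggest failed assembly. If sections show no cages, she should also image the pellet for rare or misshapen ones.

She can compare release by blotting both fractions and taking 100 × (short pellet/lysate) / (original pellet/lysate), but this measures only pelletable protein. If all the structures are aberrant, she should keep the helices, while allowing that they may simply help the subunit fold.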